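# Brightening CRISPR-FISH with ALFA-tagged dCas9

When labelling DNA repeats with tagged dCas9, you might expect extra tags to give diminishing returns and linkers to improve antibody access. With an anti-ALFA minibody (a nanobody fused to rabbit Fc) and a secondary antibody, signal instead rises almost proportionally from three to twelve tags. Six at each terminus (6+6) gives about twice the signal of three at each (3+3), measured relative to fluorescent tracrRNA. GGGGS linkers add nothing measurable to six N-terminal tags.

This scaling holds for centromere repeats in formaldehyde-fixed Arabidopsis nuclei. It isn't established for other species, live cells or low-copy targets.

Caution about very long arrays still applies. With twelve tags at each terminus, centromeres look weaker and background looks higher, judged only by eye. One possible reason is impaired dCas9 labelling, although a poor preparation or lower molar dose could also explain it, so twelve in total need not be the ceiling.

## Procedure

1. **Use twelve tags in total.** Expect about five times the relative signal of one tag from 6+6, whereas three tags give no measurable gain over one. Longer arrays likely accommodate more minibodies. Keep GGGGS linkers in 6+6, because its performance without them isn't established.

2. **Split the tags between the termini.** This adds about 15% over placing them all at the N-terminus. The likely reason is that dCas9 acts as a spacer and relieves crowding.

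3. **Pre-wash and block.** Before adding the ribonucleoprotein, wash slides in 0.2% Triton X-100 in Tris-HCl (pH 9.0) for 30 minutes at 37°C. After post-fixation, block with 4% BSA. Whether these additions to standard CRISPR-FISH are necessary isn't established.

4. **Detect with minibody and secondary antibody.** Apply minibody at 1:500, then anti-rabbit Alexa 488 at 1:100, each for one hour at 37°C. This pairing turns extra tags into extra signal. With directly labelled nanobody, going from one tag to three or 3+3 gives no obvious brightening, although a gain could escape the eye. Which reagent is brighter in absolute terms isn't established.

## Choosing a construct

Standard CRISPR-FISH remains the right choice for distinguishing several targets at once, which ALFA detection cannot do, and it avoids both antibody incubations.

For one target, compare equimolar, gel-checked 3+3 and 6+6 proteins at identical exposures, using Atto550 tracrRNA and a no-guide control. Record green antibody signal, red tracrRNA signal and background separately, because falling red can inflate the ratio. If the ratio rises mainly because red falls, re-purify or use 3+3. If green roughly doubles while red and background stay stable, use 6+6.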